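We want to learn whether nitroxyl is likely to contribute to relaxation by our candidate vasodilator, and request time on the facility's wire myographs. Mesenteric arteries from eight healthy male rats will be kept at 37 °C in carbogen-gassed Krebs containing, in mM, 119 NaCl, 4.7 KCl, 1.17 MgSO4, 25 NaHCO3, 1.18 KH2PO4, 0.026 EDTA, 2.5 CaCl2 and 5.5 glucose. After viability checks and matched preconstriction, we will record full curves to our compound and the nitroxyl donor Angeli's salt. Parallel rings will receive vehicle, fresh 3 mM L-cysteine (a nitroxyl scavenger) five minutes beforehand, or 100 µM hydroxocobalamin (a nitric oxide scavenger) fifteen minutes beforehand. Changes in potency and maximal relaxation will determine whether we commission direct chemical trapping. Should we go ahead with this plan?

L-cysteine is a reducing agent as well as a nitroxyl scavenger, and in oxygenated buffer trace copper or iron can catalyse its oxidation, consuming thiol and generating peroxide. Copper can also convert nitroxyl to nitric oxide, which would blur the distinction being tested. However, this Krebs contains 26 µM EDTA, which binds copper far more tightly than calcium and comfortably exceeds likely contamination. With fresh cysteine added only five minutes beforehand, the thiol should stay in large excess over released nitroxyl.

Cysteine could also acidify the bath if supplied as the hydrochloride. Adding 3 mM acid would lower bicarbonate from 25 to about 22 mM, and at constant carbon dioxide the pH would fall by the logarithm of that ratio, roughly 0.06 units. That is too small to matter, and matched preconstriction accommodates modest changes in starting tone.

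Hydroxocobalamin is not perfectly selective, since its cobalt centre can also react with nitroxyl, and Angeli's salt releases nitrite alongside nitroxyl. Nitrite is a much weaker dilator in oxygenated buffer at neutral pH, so an equimolar amount should add little over the informative part of the curve. Any overlap between the scavengers will show in the Angeli's salt curves, which establish how a true nitroxyl donor behaves in these same arteries. The candidate can then be judged against that pattern.

Finally, cysteine might react directly with the candidate or prolong nitric oxide activity through nitrosothiol formation. Prolongation would tend to enhance relaxation, the opposite of the inhibition expected for nitroxyl. Direct inactivation could mimic scavenging, but nothing given suggests such reactivity, and a positive result leads only to chemical trapping, which is the appropriate test of that ambiguity.

None of these risks is likely to undermine a screen for probable nitroxyl involvement, and parallel rings from eight rats should reveal a substantial shift in potency or maximal relaxation. There is good reason for confidence in the design, and the myograph work should go ahead as planned.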